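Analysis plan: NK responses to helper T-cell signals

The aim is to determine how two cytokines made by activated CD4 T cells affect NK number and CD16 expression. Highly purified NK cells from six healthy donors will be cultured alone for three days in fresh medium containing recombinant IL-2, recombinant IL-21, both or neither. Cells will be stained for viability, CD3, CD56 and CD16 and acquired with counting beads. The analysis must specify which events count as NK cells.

Excluding CD3 discards real NK cells when they have been cultured in contact with activated CD4 T cells, because a fraction acquire CD3 from those cells. In this study the NK cells are cultured alone and the helper signals are recombinant proteins, so there is no T-cell partner to supply CD3. Conventional gating is valid. NK cells will be defined as live CD3−CD56+ singlets in all four conditions, and their absolute number and CD16 expression will be compared with those of the same donor's cells in unsupplemented medium.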